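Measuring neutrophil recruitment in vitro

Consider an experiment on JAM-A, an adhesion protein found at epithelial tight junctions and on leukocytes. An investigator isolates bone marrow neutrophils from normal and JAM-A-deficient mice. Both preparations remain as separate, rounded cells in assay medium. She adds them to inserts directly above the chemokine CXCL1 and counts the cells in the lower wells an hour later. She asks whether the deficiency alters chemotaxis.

The timing of seeding deserves thought whenever an adhesion protein is removed. If cells normally restrain one another through junctions, dissociation frees the controls as well as the mutants and can conceal a difference. Such cells need to be seeded densely and starved on the membrane before they meet the attractant.

These neutrophils, however, remain separate and migrate individually. They have no junctional layer to rebuild, so immediate loading is correct. An overnight wait without serum would only cost viability.

Proceed with the ordinary assay. Load equal numbers of live cells onto replicate inserts with 3 µm pores, and include wells without chemokine to measure background movement. After an hour at 37 °C, collect and count the cells below. Calculate the percentage migrated as 100 × cells recovered/cells loaded, subtract each genotype's background, and compare deficient with normal cells prepared on the same day. Repeat with independent animals. Provided that the normal cells respond to CXCL1, the comparison can be read directly as a test of single-cell chemotaxis.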